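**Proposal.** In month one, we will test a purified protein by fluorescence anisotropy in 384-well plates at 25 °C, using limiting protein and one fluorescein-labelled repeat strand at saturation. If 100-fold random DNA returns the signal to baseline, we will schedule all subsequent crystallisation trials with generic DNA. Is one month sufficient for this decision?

**Review.** The schedule rests on an assay in which an additive and the intended partner need the same limited material. Whatever the additive takes, the partner loses, as when an amine base consumes a coupling intermediate and lowers a chemist's guanidine yield.

Random DNA could take most of this protein through numbers alone. That probably explains why strongly selective proteins can lose their gel shifts, and I suspect anisotropy would mislead likewise, sending the wrong DNA into crystallisation.

Allow time for direct affinity measurements before declaring the protein nonspecific. Include both strands, since the labelled one may be the weaker target, plus the duplex and matched scrambles. Titrate protein into each separately, keeping DNA well below its dissociation constant, and crystallise with the tightest binder.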